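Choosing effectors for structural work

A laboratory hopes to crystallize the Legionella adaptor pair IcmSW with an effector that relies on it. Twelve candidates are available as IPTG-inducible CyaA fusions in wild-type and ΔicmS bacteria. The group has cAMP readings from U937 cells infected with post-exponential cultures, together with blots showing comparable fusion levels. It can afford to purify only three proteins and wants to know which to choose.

Export from a ΔicmS strain reflects both the effector's need for the adaptor and the condition of the secretion apparatus. As the mutant enters stationary phase, ClpAP degrades the coupling protein DotL, and even adaptor-independent effectors are exported poorly. The wild type keeps its DotL, so matching growth phase and expression does not cancel the loss. A shortlist drawn from these readings could therefore include proteins that have no need of IcmSW.

Repeat the assay with younger cultures, in which Dot/Icm is already functional and the inducible promoter provides the substrate.

First, sample both strains hourly from early exponential into stationary phase, recording density and immunoblotting equal cell amounts for DotL. Use this curve to set the harvest, since optical densities differ between instruments.

Next, induce fresh cultures in early exponential phase, with enough IPTG to give comparable, detectable fusion levels. Allow about 2.5 hours, which is a working duration and not a proven optimum. **Harvest in late exponential phase, while density is rising and the mutant still has wild-type amounts of DotL.** If induction would run past that point, begin it sooner.

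Wash the bacteria, centrifuge equal numbers onto differentiated U937 cells, and measure cAMP after one hour. Include RalF and SdeA fusions in both strains, and use a secretion-deficient strain for background. For each fusion, calculate:

Relative export = (mutant cAMP − background) / (wild-type cAMP − background).

The independent control, RalF, should lie near one, and the dependent control, SdeA, far below it. Low RalF export despite equal expression calls for an earlier harvest. The size of the stationary-phase bias is uncertain, but running RalF at both phases will estimate it.

Once the controls behave, choose three candidates that are well exported by the wild type and remain strongly impaired in the mutant. Confirm that they bind IcmSW before attempting crystallization.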